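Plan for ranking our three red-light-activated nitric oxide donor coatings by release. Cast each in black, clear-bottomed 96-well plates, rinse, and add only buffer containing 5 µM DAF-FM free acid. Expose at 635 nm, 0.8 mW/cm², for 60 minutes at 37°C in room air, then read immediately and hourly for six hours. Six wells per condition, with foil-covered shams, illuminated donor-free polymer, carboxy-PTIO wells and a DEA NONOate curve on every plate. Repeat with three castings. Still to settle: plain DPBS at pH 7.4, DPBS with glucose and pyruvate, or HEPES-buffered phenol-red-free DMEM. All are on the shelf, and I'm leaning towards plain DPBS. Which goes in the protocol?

The wells contain only a coating and a dye, so nothing needs feeding. The buffer has to hold its pH, let released nitric oxide react with the probe, and contribute as little chemistry of its own as possible.

Is anything missing from plain DPBS? DAF-FM free acid needs no esterases. It responds to nitrosating species formed from nitric oxide and oxygen, which room air supplies. Phosphate holds pH 7.4 without carbon dioxide, and micromolar release should barely affect it. The fluorescent product is also fairly insensitive to small pH shifts in that range.

Would either richer option help? Glucose has no role here. Pyruvate scavenges peroxide, but nothing described suggests a peroxide problem. DMEM brings amino acids and vitamins that can compete for reactive intermediates or add background. Its riboflavin and HEPES are a troublesome pair under blue light, although riboflavin barely absorbs at 635 nm, so that is a weak objection here. Medium would make sense for predicting release in culture, or if the donors needed one of its components, but the stated task is to rank light-triggered release.

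Could the exposure itself distort that ranking? The dose is about 2.9 J/cm², delivered slowly and far from the dye's absorption near 495 nm, so direct bleaching and appreciable heating are unlikely. Illuminated donor-free polymer reveals signal from the matrix, while the foil shams reveal dark release and drift from repeated reads. Carboxy-PTIO can complicate DAF chemistry by generating nitrogen dioxide, but that applies in all three buffers and does not favour one.

Dye exhaustion could compress the differences between strong donors, yet the DEA NONOate curve on every plate will already show where the response flattens. Since the product accumulates, the hourly reads capture continuing release, and three castings cover variation in preparation. None of this calls for a buffer comparison beforehand.

Put plain DPBS at pH 7.4 in the protocol and run it as planned.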